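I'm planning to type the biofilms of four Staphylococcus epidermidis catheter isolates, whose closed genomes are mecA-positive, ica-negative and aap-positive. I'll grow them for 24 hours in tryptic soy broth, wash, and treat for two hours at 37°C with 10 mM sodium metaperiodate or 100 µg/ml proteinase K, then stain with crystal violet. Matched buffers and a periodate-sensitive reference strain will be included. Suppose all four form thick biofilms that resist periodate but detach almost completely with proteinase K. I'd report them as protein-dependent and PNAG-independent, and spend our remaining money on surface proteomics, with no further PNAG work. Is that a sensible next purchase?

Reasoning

The weaker half of the assay is periodate resistance, since oxidising a polysaccharide does not always detach a biofilm, though labs differ on how often PNAG-dependent biofilms resist periodate, and some see no resistance. Your sensitive reference shows that the reagent works, although its biofilm may be thinner or more accessible than those of your isolates. Likewise, proteinase K could release a mixed matrix by cutting its protein anchors. On the treatments alone, then, I would hesitate to exclude PNAG.

The genomes remove that hesitation. S. epidermidis needs the ica machinery to make PNAG, and closed assemblies leave essentially no room for an overlooked operon. That also disposes of the worry that plain tryptic soy broth fails to induce production, because adding salt or glucose cannot switch on missing genes. Carrying mecA provides no alternative route.

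Might the protease wells lose biomass simply through two warm hours and extra washing? The matched buffers experience both, so detachment beyond theirs points to proteolysis. Extracellular DNA or teichoic acids could still contribute, but calling a biofilm protein-dependent does not claim that protein is its only component.

That leaves whether proteomics would tell you anything new. Aap is a plausible explanation and fits this phenotype well, but having the gene does not establish that the protein is abundant, and Embp or Sbp could also be involved. Surface proteomics would identify which candidates are actually there in each isolate.

I would be confident reporting these biofilms as protein-dependent and PNAG-independent under your growth conditions. Yes, the proteomics is a sensible purchase, and further PNAG work is unnecessary.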